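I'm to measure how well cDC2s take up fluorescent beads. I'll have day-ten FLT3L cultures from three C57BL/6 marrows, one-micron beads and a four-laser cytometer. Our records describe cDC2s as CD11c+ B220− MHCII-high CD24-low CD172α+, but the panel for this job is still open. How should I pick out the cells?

Whatever carries my chosen markers will get the name, and markers often have more owners than their first users checked. People mapping the silencing complex HUSH by its subunit MPP8 meet this, because MPP8 also sits on the genome without HUSH.

Here the other owners are DC precursors, which are MHCII-high too. They're known to capture beads avidly while priming poorly, so I'd make cDC2s look far too phagocytic.

They can fill half the recorded gate, but they're CD115+ CX3CR1+. I'll stain cold for both, set boundaries with fluorescence-minus-one controls, and count only double negatives as cDC2s. Then I'll separate mature from immature by CD83 and report beads for each subset.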